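A microscopist would naturally assume that cells on a mounted section stay where they were in life. Macrophages lining the fluid cavities of embryonic mouse brains do not. With no surrounding tissue, they come loose during processing and are undercounted. Any exposed, lightly attached material may do likewise.

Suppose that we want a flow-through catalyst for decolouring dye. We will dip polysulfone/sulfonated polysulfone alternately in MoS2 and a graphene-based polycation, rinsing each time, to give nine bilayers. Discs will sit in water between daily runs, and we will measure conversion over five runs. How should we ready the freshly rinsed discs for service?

An uncovered deposit is again facing repeated baths, which can carry away whatever is poorly anchored. Here the catalyst sheets are the vulnerable cells. Their departure would lower conversion and be misread as catalyst poisoning.

Microscopists seal their slices in gel, but that would obstruct flow. These membranes have their own remedy. Never-dried MoS2 coatings can peel from this support in water, so dry the discs for 10 minutes at 60 °C before their first soak. Leave the support partly hydrated, and the permeability cost should be only about a fifth. Adhesion under reaction conditions is untested, so photograph a disc before and after a mock run, which should show unchanged coverage.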